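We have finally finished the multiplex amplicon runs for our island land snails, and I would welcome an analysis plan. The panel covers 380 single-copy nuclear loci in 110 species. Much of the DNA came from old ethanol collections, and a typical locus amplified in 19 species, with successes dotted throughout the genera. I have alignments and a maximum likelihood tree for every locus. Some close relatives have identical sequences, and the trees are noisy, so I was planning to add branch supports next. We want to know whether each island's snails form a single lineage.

Hold off on the supports. Noisy trees make hybrid weighted ASTRAL tempting, and it is more accurate than unweighted ASTRAL-III when 20–60% of species are randomly absent. You are at about 83%, where that benefit can turn into a loss. Here is what I would do.

1. Make a species-by-locus presence table after all filtering. For each locus, calculate the missing fraction as 1 − (species present/110).

2. Sort the table by accepted clades. Primer mismatches can confine loci to related species, and that pattern would point to support-weighted ASTRID, though its advantage is only established up to nearly half missing. If successes are as dispersed as you describe, continue below.

3. Use the original gene trees, leaving weak branches and any polytomies as they are. Adding supports can impose arbitrary resolutions on your identical sequences.

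4. Run Asteroid, unweighted ASTER (the newer ASTRAL) and ASTRAL-III on that same input. This is the step that matters most. Of the three, Asteroid is likeliest to be closest to the truth.

5. If cleaning pushes missingness beyond 90%, add Asteroid's splits to ASTRAL-III's search. ASTRAL-III should keep pace with ASTER at your present level, but can drop far behind on sparser input without that help.

6. For a quick extra comparison, run ASTRID with imputation of unobserved species pairs switched on. Read it cautiously, as its accuracy varies on such sparse data.

7. Look for each island's clade in every result, and flag those that depend on the program.

8. If a key clade is disputed, simulate genes on a plausible species tree and delete sequences according to your table. Re-estimate trees and supports from the reduced alignments, then compare Robinson–Foulds errors across paired replicates. Include hybrid weighted ASTRAL, because support for the reversal is limited and its ranking against Asteroid and unweighted ASTER is unsettled.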